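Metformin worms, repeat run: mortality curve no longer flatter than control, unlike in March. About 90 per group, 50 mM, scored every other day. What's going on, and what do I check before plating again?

My best bet is an unstable slope estimate. Slope and baseline mortality trade off in a fit, so a few extra early deaths among treated worms can mimic slower aging. With 90 per group, that can easily appear in one run and vanish in the next while the survival benefit holds. March may just as well be the outlier, however small its P value.

The quickest check is whether metformin still extended median lifespan, with a similar hazard ratio. Overlay the Kaplan-Meier curves from both runs, then fit Gompertz models to each by maximum likelihood, starting at treatment onset and treating deaths as falling within two-day intervals. Suspect that trade-off if March's flatter slope came with a higher baseline. Test whether the treatment effect on slope differs between runs, since significance in only one doesn't show that they disagree. If the extension held, there is probably nothing to fix.

If the extension disappeared too, suspect the bacteria first. Metformin acts largely through live E. coli, and its benefit can vanish or reverse on killed or metformin-resistant bacteria. Restreak OP50 from frozen stock, omit antibiotics, and match March's peptone and lawn age. Next, suspect the drug plates. Make fresh ones with 8.3 g/L metformin hydrochloride, added to agar at about 55 °C. Treated lawns should usually look thinner than controls, which is a handy check before committing worms.

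If the controls shifted instead, compare temperature logs, FUdR use and contamination, and thaw fresh worms if the line has been running since March. Also check that bagged, ruptured and missing worms were censored identically, because a few miscounted early deaths can flatten a curve.

For the next attempt, keep the worms well fed for three generations, synchronize them, and start treatment at the same stage as in March. Plate about 150 per group, 30 per plate, in each of three independent runs, and score blind. Add a 25 mM arm if the extension was lost, in case 50 mM is bordering on toxic in your conditions. Fit each run separately. Unless the flattening recurs at a similar size, report the effect on lifespan and leave the aging rate claim out.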